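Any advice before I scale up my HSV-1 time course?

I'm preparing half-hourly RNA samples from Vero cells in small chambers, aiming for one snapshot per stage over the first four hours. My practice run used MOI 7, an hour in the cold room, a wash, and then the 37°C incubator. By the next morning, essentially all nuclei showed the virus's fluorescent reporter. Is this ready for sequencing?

I'd switch to 39°C first. Your nuclei all light up eventually, but the middle half probably start over roughly an hour, with the extremes hours apart. Adjacent samples will therefore share stages. Forcing genomes into the nucleus together barely helps, which suggests that much of the variability comes later. The warmer incubation is your best lever, and it hardly changes median onset.

Keep your cold hour, rocking every quarter hour, but go to about MOI 20. That mainly closes the gap between the earliest and the typical cell. After one cold PBS wash, add one volume of ice-cold medium to protect against overheating, then immediately four volumes at 42°C. This is time zero. Stay at 39°C from then on, since cooling on the bench makes timing erratic. If you move to bigger wells, measure the resulting temperature in a spare one.

Collect equally heated mocks at each harvest, as host RNA responds to warmth. Also, the evidence leans on a CMV-driven reporter, which itself responds to heat, so compare the onset spread of a native viral gene at 37°C and 39°C. Don't count on tighter late genes.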